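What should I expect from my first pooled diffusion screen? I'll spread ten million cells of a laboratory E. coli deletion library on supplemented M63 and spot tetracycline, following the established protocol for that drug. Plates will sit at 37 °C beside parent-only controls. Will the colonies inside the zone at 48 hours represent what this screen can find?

Best answer: A single early reading is worth questioning, because it can confuse slow with absent. Stimulated horse blood, for instance, gives a light signal that is still rising when a recording timed for other mammals would stop.

For that error to arise, real positives must turn up after you look. They do with sulfonamides, where partly inhibited resistant mutants can need about a week and a bare zone at two days settles nothing.

Tetracycline isn't a sulfonamide, though, and you are using the species, medium and temperature for which 48 hours works with the other standard classes. Expect detectable resistant colonies to be up by then. Score as planned, compare with the parent plates, sequence up to about 48 colonies per plate, and call genes that appear at least twice.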